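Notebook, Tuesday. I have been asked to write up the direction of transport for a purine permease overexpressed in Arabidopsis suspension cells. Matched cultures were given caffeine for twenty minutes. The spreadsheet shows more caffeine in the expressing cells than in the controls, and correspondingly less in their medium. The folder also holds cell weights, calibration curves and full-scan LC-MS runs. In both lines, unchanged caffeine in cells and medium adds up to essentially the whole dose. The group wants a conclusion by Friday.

Can I take the higher cellular level at face value? That reading goes wrong when cells rapidly conjugate what they are fed, since an exporter can then lift the free compound while emptying a bigger, unmeasured stock of conjugates. Here, though, caffeine itself accounts for the dose in both lines, which leaves no room for such a stock. The existing measurements are enough.

I will compare the lines on moles of caffeine in cells and medium as usual. With more inside and less outside, I will report that the data support net import.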